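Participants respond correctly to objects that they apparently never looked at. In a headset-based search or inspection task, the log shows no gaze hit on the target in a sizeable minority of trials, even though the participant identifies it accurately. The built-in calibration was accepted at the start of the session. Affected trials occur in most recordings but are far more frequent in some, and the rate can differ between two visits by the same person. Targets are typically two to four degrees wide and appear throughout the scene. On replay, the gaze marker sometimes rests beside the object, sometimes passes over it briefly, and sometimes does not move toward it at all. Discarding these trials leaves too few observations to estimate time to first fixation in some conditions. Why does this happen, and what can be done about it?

Most of these misses are probably measurement error. Headset trackers are often off by 1 to 2°, more in the periphery or after slippage, which is enough to miss targets this small. An accepted calibration doesn't guarantee accuracy, and fit changes between visits.

The replays help separate the causes. A marker resting beside the object suggests offset, so enlarge target regions by 1 to 1.5°, assigning overlaps to the nearest object. A brief pass may be a saccade, or a real glance lost to dropouts or your minimum fixation duration, so check whether gaze slows and bridge gaps under about 75 ms. A marker that never approaches means either frozen tracking or identification in peripheral vision. Invalid or identical samples indicate the former, and clean data suggest the latter. If gaze rests on the object without a hit, check colliders and coordinate transforms.

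For existing data, recompute hits and show results across several margins. Avoid discarding misses, which biases time to first fixation. Use survival analysis, censoring well-tracked trials without a fixation at the response, and report the proportion fixated too, since that censoring isn't independent. Treat tracking failures as missing.

In future sessions, validate at five to nine points each block, refitting and recalibrating when error exceeds about 1.5°. If fixation is essential, make the identifying detail too small to resolve peripherally. Where gaze remains unreliable, fall back on response time.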